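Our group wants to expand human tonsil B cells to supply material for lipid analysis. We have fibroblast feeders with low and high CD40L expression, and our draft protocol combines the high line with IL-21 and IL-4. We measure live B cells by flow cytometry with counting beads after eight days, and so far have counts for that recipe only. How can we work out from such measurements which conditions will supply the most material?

A harvest reflects proliferation multiplied by survival, so take y as the logarithm of the live count. Independent effects then add, while dependent effects require a cross term:

y = b0 + b1·A + b2·B + b12·A·B.

Set A to −1 or +1 for absent or present IL-4, and B likewise for low or high CD40L. Subtraction shows that adding IL-4 changes y by 2(b1 + b12·B). A negative b12 therefore makes IL-4 less favourable on stronger feeders.

Blood B cells given IL-21 can behave this way, losing viability at only 1 ng/mL IL-4. Stacking every stimulus may consequently give the smallest harvest. Tonsil cells may differ, so test the expectation directly.

Four coefficients require all four combinations, including those with zero IL-4. Hold IL-21 at 10 ng/mL, and run randomised replicates from several donors at two feeder densities. Fit counts and viability, plot the individual wells, and confirm the best condition on new tonsils.

For bulk material, make IL-21 alone your default. If IgE becomes necessary, try minimal IL-4 on abundant low expressers.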